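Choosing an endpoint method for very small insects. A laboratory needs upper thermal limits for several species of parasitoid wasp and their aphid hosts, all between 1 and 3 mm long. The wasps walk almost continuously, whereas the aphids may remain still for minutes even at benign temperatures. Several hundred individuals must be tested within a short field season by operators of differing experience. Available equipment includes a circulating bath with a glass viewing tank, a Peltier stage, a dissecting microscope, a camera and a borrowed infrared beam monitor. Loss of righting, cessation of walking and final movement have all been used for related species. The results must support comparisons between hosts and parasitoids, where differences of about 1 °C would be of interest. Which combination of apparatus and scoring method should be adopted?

Use the circulating bath and viewing tank, film the insects individually, and score the final movement of any leg or antenna. Cessation of walking and beam monitors would mistake resting aphids for collapsed ones, while righting tests depend on operator skill.

- Submerge 10 to 20 small, sealed glass tubes against a diffuse backlight, using only as many as allow the camera to resolve appendages.
- Hold for ten minutes at 20 °C, then ramp at 0.25 °C per minute, logging a calibrated thermocouple inside a spare tube. Check that positions agree within 0.2 °C.
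- Mix species in every run, randomise positions, standardise age and feeding, and include run in the analysis.
- Aim for 30 per species, enough to detect 1 °C if the standard deviation is about 1.3 °C or less.
- Score backwards from the end with temperature hidden, and have a second operator rescore a fifth.

Final movement lies close to death and may lag collapse differently among species, so also note loss of posture where visible. Pilot with freshly killed insects to learn what passive leg curling looks like.

If the smallest species cannot be resolved, film all species in covered wells on the Peltier stage under the microscope, accepting smaller batches. Righting is preferable only if you need survivors and one person can test everything.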